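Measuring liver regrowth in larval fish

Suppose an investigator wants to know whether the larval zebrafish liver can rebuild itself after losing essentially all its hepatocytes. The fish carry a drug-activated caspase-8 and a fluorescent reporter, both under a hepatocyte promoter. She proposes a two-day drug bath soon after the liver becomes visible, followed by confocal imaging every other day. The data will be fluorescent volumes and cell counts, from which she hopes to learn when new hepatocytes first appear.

The fluorescent volume recorded after an ablation comes from three things: cells that survived, cells formed since, and debris awaiting clearance. A rising curve looks much the same whether survivors or progenitors drive it, so the experiment depends on how little living tissue the treatment leaves.

Dosing as soon as the organ is visible may leave too much. In the zebrafish pancreas, ela3l-driven caspase-8 spares about a twentieth of the acinar tissue when activated at 5–7 days post fertilization, and virtually none at 7–9 days. The probable explanation is that the younger, rapidly proliferating tissue contains immature cells that express the transgene only after the drug has gone. A benefit from waiting has not been established for the liver, so choose its window by direct comparison.

First, decide how small the remnant must be for your question. Then divide a single clutch into an early treatment group, a later treatment group and vehicle controls. Place the later window when developmental proliferation has slowed, and keep the dose and duration equal so that the comparison isolates age. Reserve enough controls to match each imaging day.

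Image each group after the dead cells have cleared. Two to four days after washout is the interval used for acinar tissue and is a reasonable starting point. Divide the reporter volume of treated larvae by that of controls of the same age, since the normal liver grows between the two windows. Examine whatever signal remains. Fragments and clumped fluorescent protein can pass for living cells, and a nuclear reporter makes counting easier.

Finally, compare both remnants with your limit. If the early window meets it, use the early window. If only the later one does, adopt that. If neither does, test a still later start alongside a higher dose or a longer exposure, and run the regrowth study with the earliest schedule that clears enough liver.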